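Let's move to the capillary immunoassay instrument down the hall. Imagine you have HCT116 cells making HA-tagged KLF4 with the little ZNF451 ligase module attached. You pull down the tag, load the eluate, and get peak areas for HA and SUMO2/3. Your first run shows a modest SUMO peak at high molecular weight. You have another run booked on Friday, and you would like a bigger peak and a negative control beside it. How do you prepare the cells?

Keep proteasome inhibitors out of the dish, and knock out both of the module's SUMO-interacting motifs for your negative control. If you change just one, the cells may still give you a real peak.

I know MG132 is tempting. You reason that SUMO chains invite degradation, so stopping degradation should save your conjugates. But your fusion may hardly be degraded at all, while many other proteins now pile up with SUMO2/3 attached. The free pool shrinks. This module needs one SUMO to hand over and a second behind the E2, so it probably runs short, and your peak can get smaller. No detector can recover a modification the cell never made.

So harvest after a day or two, lyse cold with 20 mM N-ethylmaleimide, and divide the SUMO2/3 area by the HA area.

Now, that explanation isn't proven, and results vary from lab to lab. Spend a few capillaries comparing MG132 with vehicle on your own protein, and switch only if the treated cells really give more signal.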